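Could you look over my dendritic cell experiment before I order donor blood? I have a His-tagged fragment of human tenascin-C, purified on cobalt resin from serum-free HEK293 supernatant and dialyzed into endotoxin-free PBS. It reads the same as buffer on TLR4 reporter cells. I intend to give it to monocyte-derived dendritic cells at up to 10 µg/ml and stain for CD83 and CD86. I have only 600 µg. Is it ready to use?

Yes, go ahead. A negative TLR4 result can mislead when a protein comes from a lipid IVA strain of E. coli, such as ClearColi. Those preparations can carry other bacterial stimulants, probably lipoproteins, and need polymyxin B resin followed by a check on CD14-rich monocytic reporters. Your fragment was secreted by HEK293 cells, so there was no bacterial host to supply such material. A resin step would put scarce protein at risk for no expected benefit.

1. Sterile-filter the stock, measure its concentration, and freeze single-use aliquots in endotoxin-free tubes.
2. Treat immature dendritic cells with 0.1, 1 and 10 µg/ml, keeping the added volume constant.
3. Give separate wells dialysis buffer as the baseline and ultrapure LPS to show that the cells can mature.
4. After 24 to 48 hours, measure CD83 and CD86 on live single cells.
5. Repeat with several donors, comparing each with their own buffer wells.

A reproducible rise with dose can be read in the usual way, as evidence that the fragment promotes maturation.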